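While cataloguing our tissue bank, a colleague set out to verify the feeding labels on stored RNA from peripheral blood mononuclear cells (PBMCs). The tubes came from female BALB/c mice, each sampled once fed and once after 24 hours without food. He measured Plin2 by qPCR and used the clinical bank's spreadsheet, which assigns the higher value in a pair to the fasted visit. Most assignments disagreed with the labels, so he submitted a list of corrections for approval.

Apparently reversed pairs arise when a marker moves in opposite directions in two species. The spreadsheet assumes human behavior, in which fasting raises PLIN2 and other PPARα targets. In mouse PBMCs, a day without food lowers Plin2, so correctly labeled tubes can look swapped. Adding Cpt1a or Slc25a20 would not settle the matter, since neither clearly rises.

The labels should stay as they are while he tests for SREBP-1 pathway repression, which lowers Srebf1, Insig1 and Scd1 as insulin falls. This pattern rests on limited evidence from young male C57BL/6 mice, and findings elsewhere are mixed. He must first check it in BALB/c females with documented baseline feeding and fasts verified by weight, glucose, insulin and ketones.

He should compute ΔCt = target Ct − mean reference Ct, followed by ΔΔCt = fasted ΔCt − fed ΔCt. If the validation pairs give 2^(−ΔΔCt) below one for all three genes, he can apply the same calculation to the archive. A group-wide decrease would support the original labels. A weak change in one pair would not justify relabeling, because low starting expression tends to give a smaller fall.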